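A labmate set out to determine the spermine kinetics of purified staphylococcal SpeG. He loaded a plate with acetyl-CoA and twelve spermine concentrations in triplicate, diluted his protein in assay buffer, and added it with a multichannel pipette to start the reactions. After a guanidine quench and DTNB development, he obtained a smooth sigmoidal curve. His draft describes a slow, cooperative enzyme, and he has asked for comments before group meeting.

Both conclusions could reflect his order of addition. Spermine binds between SpeG subunits and may prime them. Without prior exposure, the enzyme can look sigmoidal and roughly a thousand times less efficient.

He should repeat the plate with spermine present throughout, using 4 mM for storage and 0.4 mM for a 40× stock. After diluting twentyfold into double-strength spermine solutions, allowing for carryover, he should pre-incubate until extra time changes nothing, then add an equal volume of 2 mM acetyl-CoA. Priming's exact contribution is unsettled, so he should run his original order alongside under identical conditions.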